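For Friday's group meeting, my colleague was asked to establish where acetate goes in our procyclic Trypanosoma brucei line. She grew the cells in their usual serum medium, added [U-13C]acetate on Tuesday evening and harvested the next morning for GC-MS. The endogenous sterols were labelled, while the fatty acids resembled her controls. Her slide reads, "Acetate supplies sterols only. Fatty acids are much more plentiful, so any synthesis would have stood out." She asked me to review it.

Abundance works against detection. Excess enrichment is roughly tracer carbon divided by pool carbon, and scavenging can fill a pool without using any acetate. Equal incorporation into five to ten times more lipid gives five to ten times less excess, easily lost in natural 13C background. Her slide should say "fatty acid enrichment below detection." She should repeat with [1-14C]acetate, whose background is negligible, transesterify the lipids and separate the classes by thin-layer chromatography. Dividing each band's dpm by the medium's dpm per nmol of acetate gives the amounts retained.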